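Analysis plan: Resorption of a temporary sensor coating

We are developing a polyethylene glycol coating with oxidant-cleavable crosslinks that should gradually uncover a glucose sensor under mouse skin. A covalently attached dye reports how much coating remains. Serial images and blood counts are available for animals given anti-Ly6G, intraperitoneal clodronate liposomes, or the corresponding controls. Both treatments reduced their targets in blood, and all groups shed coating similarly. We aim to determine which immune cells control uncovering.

Depletion was confirmed only in blood, whereas this coating responds to oxidant released at its surface. A small, steadily renewed population there could maintain normal resorption. The existing curves will therefore not be taken to show dispensability or compensation, and our conclusions will rest chiefly on function and recovery.

Outcome. Each animal's signal will be divided by its day 1 value. We will report plateau length and time to 50%, treating coatings that never reach that level as censored.

Local depletion. New explants will be collected on day 1 and near the control half-life. Staining will include intracellular Ly6G. For each lineage, the residual fraction will equal the treated count divided by the control count. Macrophages will be counted directly, because clodronate can strip monocytes from blood while sparing cells on an implant. Even a low fraction will be considered potentially sufficient.

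Primary comparison. Coatings will be followed in gp91phox-deficient mice and wild types of identical sex and background. Follow-up will span several control half-lives, since loss of the oxidative burst could virtually stop resorption.

Recovery. Another cohort will receive implants after irradiation and stem cell transplantation. We will allow for a plateau of a few weeks, count implant cells during it, and count again as the signal turns downward.

Specificity. Irradiated and healthy animals will also receive oxidized alginate. Its hydrolysis should proceed equally in both, and a difference would weaken our interpretation of the recovery cohort.

Interpretation. We will report support for a key role of functional neutrophils if oxidase deficiency blocks resorption and resorption resumes as they repopulate the implant. Otherwise, their role will remain open. Neither intervention isolates one lineage, so assigning the effect specifically would require neutrophil-restricted deletion or rescue with normal neutrophils. The rationale comes from sparse evidence on hyaluronic acid and may not transfer to this coating.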